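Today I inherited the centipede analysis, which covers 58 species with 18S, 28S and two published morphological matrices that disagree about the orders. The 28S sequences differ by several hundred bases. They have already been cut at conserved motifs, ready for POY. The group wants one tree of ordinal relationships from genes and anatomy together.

If I load these pieces as they are, each matrix could pull the alignment toward its own tree, and the genes would appear to endorse either. Equal costs won't stop that.

So homology comes first. I'll work from secondary-structure templates, within orders and then among them, checking that substitutions preserve stem pairing. Whatever aligns convincingly throughout goes in prealigned, with gaps kept as a fifth state. Each doubtful stretch becomes a separate unaligned piece, and an unstable stem tip travels with its loop. I'll keep different helices' insertions apart, score each helix's presence once, and drop nucleotides from novel helices with no equivalent.

Then I'll add each matrix in turn at weight one under equal costs, with and without constraints, and compute Bremer values. Trees from fixed sites, all sequences and anatomy alone give me baselines. The warning sign is a solid molecular clade disappearing while the alignment tracks the matrix. Freer runs should be shorter, which proves nothing. These checks matter because the approach is thinly tested and preserves my folding mistakes.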